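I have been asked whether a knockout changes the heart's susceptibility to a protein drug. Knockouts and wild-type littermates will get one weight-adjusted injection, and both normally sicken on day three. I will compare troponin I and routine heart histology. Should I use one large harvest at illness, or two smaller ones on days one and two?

Genetic background is the obvious worry, but littermates cover that.

The subtler issue is comparing responses only at their end, when early differences may have evened out. Strong and weak T cell receptors can look equal after a night's stimulation because their activation marker plateaus.

My genotypes might instead converge at baseline. Troponin can be high in healthy-looking mice and normal in sick ones, probably because leakage fades while damage persists. I could wrongly dismiss the gene.

I will harvest at about 24 and 48 hours with matched vehicle controls, adding 6–8 hours if breeding allows. Labs get mixed results on whether the rise lasts to 48 hours, so I will check that in each genotype. I can't count on histology as a backup, since injured hearts can look normal.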